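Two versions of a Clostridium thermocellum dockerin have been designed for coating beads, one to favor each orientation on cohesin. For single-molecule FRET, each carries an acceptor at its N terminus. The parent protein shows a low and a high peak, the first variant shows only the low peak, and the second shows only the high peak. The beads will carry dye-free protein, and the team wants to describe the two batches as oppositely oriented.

Question 1. Could both batches actually favor the same orientation?

Answer. Yes. Each histogram reflects a mutation and a dye acting together. A terminal dye can disfavor one orientation without removing it from the parent's histogram, and a modest mutation then pushes it below detection. Once the dye is gone, that orientation may predominate. Collecting more events would only sharpen the biased picture.

Question 2. Which comparison would decide the matter?

Answer. Test each variant with and without its label in one assay that does not rely on fluorescence, preferably including both forms of the parent. Force spectroscopy works if the orientations give distinguishable traces. Each variant needs its own comparison, since the dye may affect them differently. Vary contact time to see whether the fractions are likely to apply to long-incubated beads.

Question 3. What should the team calculate and report?

Answer. For each targeted fraction f, calculate the odds f/(1−f). Divide labeled by unlabeled odds for the dye's effect, and unlabeled variant by unlabeled parent odds for the mutation's effect. Describe each batch by its dye-free fraction, which remains unknown until measured.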